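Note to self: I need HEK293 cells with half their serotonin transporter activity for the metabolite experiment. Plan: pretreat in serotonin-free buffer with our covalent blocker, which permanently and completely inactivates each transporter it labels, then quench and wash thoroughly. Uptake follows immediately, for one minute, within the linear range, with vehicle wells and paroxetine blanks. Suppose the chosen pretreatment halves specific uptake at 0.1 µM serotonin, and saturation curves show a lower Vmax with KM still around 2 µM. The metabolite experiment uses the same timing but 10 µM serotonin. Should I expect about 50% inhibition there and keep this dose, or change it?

With a KM near 2 µM, moving from 0.1 to 10 µM serotonin takes the transporter from about 5% to about 83% of its maximal rate. That would substantially weaken a competitive inhibitor. Here, though, labelled transporters are permanently inactive, and labelling finishes before serotonin arrives, so substrate can neither displace the blocker nor protect against it. Halving Vmax at constant KM halves the rate at every concentration.

Could the initial halving be misleading? Leftover free blocker might contribute reversible inhibition that disappears at high serotonin. But the cells are quenched and thoroughly washed, and residual competition would raise the apparent KM, which has not moved. Partly functional labelled transporters are excluded by the complete inactivation, and the unchanged KM gives no sign that the survivors are a population with different affinity.

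Could activity recover before the measurement? New synthesis is far too slow for an immediate one-minute assay. Delivery of unlabelled transporters from inside the cell has little time to matter, and any occurring during the washes is already included in the calibration, since the timing is identical.

What changes at 10 µM, then? Low-affinity uptake by other routes may account for more of the total signal, so total uptake could fall by somewhat less than half. The paroxetine blanks subtract that contribution, however, and the target is transporter activity. Faster accumulation could also bend the time course, but the minute is within the linear range, and the saturation curves already describe behaviour above KM.

None of these gives a reason for the surviving fraction of activity to depend on serotonin concentration. Expect about 50% inhibition of specific uptake at 10 µM, and keep the dose.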